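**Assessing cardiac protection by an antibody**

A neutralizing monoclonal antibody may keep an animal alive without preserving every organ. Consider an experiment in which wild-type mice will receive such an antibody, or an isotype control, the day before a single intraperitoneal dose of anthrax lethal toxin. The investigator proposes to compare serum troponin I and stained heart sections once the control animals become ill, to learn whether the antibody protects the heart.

Protection can be measured only when unprotected animals show a signal, so the most important choice is when to bleed. In some mice, troponin I climbs steeply within about 6–10 h of dosing and stays high to roughly 36 h. Visible illness is rare before 55–60 h. By then troponin can have returned to baseline despite structural damage, and an effective antibody would look no different from a useless one.

Collect blood at about 24 and 48 h, while the mice still appear well, and at 6–8 h where resources permit. Bring these times forward if the animals sicken sooner. When bleeds are terminal, each time requires its own group in every arm. Include vehicle controls at each time and bleed all groups identically. Cardiac puncture is best avoided, because the needle can release cardiac proteins into the sample.

The later part of the curve varies between laboratories, for reasons that remain unsettled. The decline after 36 h rests on one laboratory's work, whereas intravenously dosed mice of the same strain have elevated troponin at 48 h. Begin, therefore, with a small pilot on the schedule above, comparing toxin with vehicle and recording when signs appear. An early rise that disappears calls for the early bleed. Elevation at 48 h calls for both bleeds, and a continuing climb warrants another at 72 h if humane endpoints allow.

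Stained sections cannot be trusted to rescue a mistimed sample, since those from wild-type mice are described as normal while markers are high. Electron microscopy does reveal damage at about 55 h, although it shows none at 12 h. For structural evidence, consider fixing late heart tissue in 4% paraformaldehyde/2.5% glutaraldehyde.

For this antibody, budget for bleeds at 24 and 48 h, and make the primary comparison at the times when the pilot shows raised troponin in unprotected mice.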